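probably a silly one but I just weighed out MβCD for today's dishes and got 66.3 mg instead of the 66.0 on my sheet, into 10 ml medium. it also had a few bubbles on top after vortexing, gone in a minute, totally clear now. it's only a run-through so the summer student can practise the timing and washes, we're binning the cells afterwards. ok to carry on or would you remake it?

Carry on, there's no need to remake it. The extra 0.3 mg is under 0.5%, so you're still at about 5 mM, which would be fine for a real experiment too. A few bubbles after vortexing are normal, and a clear solution means it has dissolved. Just jot 66.3 mg on the sheet, warm it to 37 °C and let the student get started.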